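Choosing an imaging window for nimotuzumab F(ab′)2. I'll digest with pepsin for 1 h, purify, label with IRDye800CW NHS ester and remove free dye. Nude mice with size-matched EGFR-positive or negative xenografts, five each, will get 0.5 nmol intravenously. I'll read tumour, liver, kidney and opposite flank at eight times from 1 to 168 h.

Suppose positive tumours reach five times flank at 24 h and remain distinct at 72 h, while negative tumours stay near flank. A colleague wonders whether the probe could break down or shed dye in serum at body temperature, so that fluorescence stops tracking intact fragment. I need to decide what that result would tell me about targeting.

The obvious reading is EGFR-dependent retention, since the same probe gives fivefold contrast in positive tumours and almost none in size-matched negative ones.

Could breakdown in serum produce that pattern? Released dye or nonbinding fragments would have to collect selectively in the positive tumours and stay for three days. The dye is attached by a stable amide bond, and free dye and small labelled peptides clear quickly. Both groups also expose the probe to the same serum conditions, so passive trapping of breakdown products should light up the negative tumours too. Loss of intact probe would tend to weaken the specific signal. Some catabolism will occur in kidney and liver, and inside tumour cells after uptake, but dye retained after EGFR-mediated internalisation still records a targeting event.

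The targeting interpretation holds, and a serum stability assay isn't needed to reach it. The result would support EGFR-specific accumulation, with 24 h as a good imaging time and a useful window extending to at least 72 h.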